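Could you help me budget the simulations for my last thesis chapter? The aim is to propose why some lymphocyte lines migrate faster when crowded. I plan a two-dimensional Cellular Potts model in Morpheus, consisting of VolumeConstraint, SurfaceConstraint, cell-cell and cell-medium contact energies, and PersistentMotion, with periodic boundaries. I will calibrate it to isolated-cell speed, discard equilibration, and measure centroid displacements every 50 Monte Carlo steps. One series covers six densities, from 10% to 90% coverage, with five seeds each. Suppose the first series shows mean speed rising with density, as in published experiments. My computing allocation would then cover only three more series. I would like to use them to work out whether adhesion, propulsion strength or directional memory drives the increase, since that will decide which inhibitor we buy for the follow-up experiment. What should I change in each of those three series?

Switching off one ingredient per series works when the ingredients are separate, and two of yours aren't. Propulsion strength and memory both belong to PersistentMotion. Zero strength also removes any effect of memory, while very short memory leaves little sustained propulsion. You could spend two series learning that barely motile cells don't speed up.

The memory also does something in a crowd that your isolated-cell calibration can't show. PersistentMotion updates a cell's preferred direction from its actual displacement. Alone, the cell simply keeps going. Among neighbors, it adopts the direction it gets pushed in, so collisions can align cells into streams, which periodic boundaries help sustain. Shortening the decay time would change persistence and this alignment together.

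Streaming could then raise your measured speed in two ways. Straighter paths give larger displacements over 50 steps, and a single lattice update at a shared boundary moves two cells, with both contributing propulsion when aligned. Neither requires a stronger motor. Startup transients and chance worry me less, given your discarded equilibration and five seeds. Before crediting streams, though, what makes a neighbor an obstacle in this model? A cell is only a set of sites sharing a label. Your constraints penalize changes in area and perimeter, but neither requires those sites to stay connected. A propelled cell in a crowd might split and pass through cells that ought to block it. That could inflate speed specifically at high density, in every seed, without affecting your calibration.

So count connected pieces per cell in snapshots from the original series, allowing for the periodic boundaries. Then spend the first extra series on the same densities and seeds with ConnectivityConstraint added and nothing else changed, confirming in a cheap single-cell run that migration remains realistic.

If the rise survives in intact cells, use the second series for neutral adhesion, with cell-cell energy twice the cell-medium energy, and the third for a shorter decay time. Propulsion strength would remain unresolved. If the rise disappears along with fragmentation, treat it as an artifact, keep both series for a revised model and buy no inhibitor yet.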